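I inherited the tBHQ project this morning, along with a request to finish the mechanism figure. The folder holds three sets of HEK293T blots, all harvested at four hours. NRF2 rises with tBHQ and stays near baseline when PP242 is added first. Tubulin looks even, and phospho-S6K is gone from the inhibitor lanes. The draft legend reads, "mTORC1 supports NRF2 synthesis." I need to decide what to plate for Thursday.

That legend rests on one compound. Neither vanished phospho-S6K nor NRF2's brief lifetime establishes causation, and off-target effects replicate nicely. In this line, PP242 can stop induction that survives Torin1, rapamycin and starvation. Findings are sparse and vary between labs, so I need my own comparison.

I'll plate those four conditions plus vehicle, with and without tBHQ, and compare normalized NRF2 increases. Torin1 matters most, starting at 250 nM and adjusted to match PP242 on phospho-S6K and phospho-4E-BP1. If only PP242 blocks, I'll write "probably off-target." If both do, genetics comes next.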